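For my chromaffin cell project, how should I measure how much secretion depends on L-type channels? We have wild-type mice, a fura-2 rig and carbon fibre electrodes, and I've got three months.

I'd use carbon fibre amperometry, comparing secretion before and after 3 µM nifedipine, protected from light. Hold the fibre at about +700 mV against the cell and give 10 second puffs of 50 mM KCl, two to three minutes apart. Measure total charge and spike count, with interleaved vehicle cells to correct for rundown. Finish with 200 µM cadmium to confirm dependence on calcium channels.

Aim for 15 to 20 cells per group across at least five mice, treating mouse as the replicate. Spend month one getting stable repeat responses, then use fura-2 on sister coverslips to compare calcium block with secretion block.

Sustained KCl depolarisation tends to favour L-type channels, so repeat with brief acetylcholine puffs for a more physiological estimate, remembering that dihydropyridines can also inhibit nicotinic receptors. Nifedipine may incompletely block these cells' Cav1.3 L-type channels, especially during brief stimuli, so check a small effect with a second dihydropyridine, such as isradipine, at a few concentrations.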